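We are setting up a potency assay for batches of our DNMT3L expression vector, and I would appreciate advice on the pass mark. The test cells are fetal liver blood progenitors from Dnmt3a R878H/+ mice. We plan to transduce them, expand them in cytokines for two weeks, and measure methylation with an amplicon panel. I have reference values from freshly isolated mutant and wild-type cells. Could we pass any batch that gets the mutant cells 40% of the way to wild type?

A fixed threshold above the starting value is the usual choice, but here it could pass a dead batch. Marrow progenitors of this genotype keep enough DNMT3A function to recover some methylation during expansion, probably because culture sustains the enzyme's expression. A reasonable guess is a quarter to a half of the deficit, which straddles your pass mark.

That guess comes from sparse marrow evidence, so establish the behaviour of fetal liver yourself. Run empty-vector cells for the full two weeks in your assay medium, alongside wild-type DNMT3A as a positive control. The distance between the empty-vector mean, C, and your fresh wild-type reference, W, is your usable assay window. If it is half what you expected, you need about four times the replicates for equal relative precision, given similar scatter.

Then include empty vector in every run, score batches as (batch − C)/(W − C), and set the pass mark using a trusted batch. Switching to Dnmt3a-null cells would probably steady the baseline, but DNMT3L needs DNMT3A, so good batches would fail.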